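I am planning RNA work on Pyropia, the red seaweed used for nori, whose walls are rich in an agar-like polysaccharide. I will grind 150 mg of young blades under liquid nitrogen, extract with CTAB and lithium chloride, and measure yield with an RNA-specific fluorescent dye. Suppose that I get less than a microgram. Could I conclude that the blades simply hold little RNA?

Best answer: Most people would ask about DNA distorting the reading, but your selective dye largely deals with that. What concerns me is treating the amount that survives a long purification as the amount originally present. Unstable molecules dwindle during waits and transfers, so the tissue gets blamed for the procedure's losses.

Your precipitation and the handling before it could make well-stocked blades look poor. In agar producers such as Gracilaria, quick guanidine lysis and a silica column yield some four or more times what CTAB does, usually less degraded, probably thanks to speed. Plentiful polysaccharide alone doesn't call for CTAB, which mainly helps with phenolic-rich browns.

For Pyropia this is only a suspicion, because reds vary, and the carrageenan producer Chondrus can favour CTAB. Before concluding anything, extract one batch of powder in triplicate by both your method and a standard guanidine column kit. A much higher column yield would show that the RNA was there. If both supply enough, keep whichever gives more intact RNA.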